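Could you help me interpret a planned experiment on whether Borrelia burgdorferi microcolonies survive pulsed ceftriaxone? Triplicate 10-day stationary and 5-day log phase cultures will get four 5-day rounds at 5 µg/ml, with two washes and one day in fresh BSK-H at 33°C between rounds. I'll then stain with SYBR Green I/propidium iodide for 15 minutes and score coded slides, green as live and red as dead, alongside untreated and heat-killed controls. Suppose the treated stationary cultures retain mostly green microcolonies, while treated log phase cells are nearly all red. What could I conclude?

Your stain reports whether membranes exclude propidium iodide, so the first question is whether green cells could be dead but intact. That can happen soon after antibiotic exposure. Here, though, the treatment lasts over three weeks, giving dead cells considerable time to become leaky, and the red log phase cells show that ceftriaxone damage registers in this assay. Some green cells may never divide again, but for the contrast to be wholly misleading, nearly all would have to be intact corpses, which seems less likely than survival.

You might also wonder whether microcolonies simply keep the red dye out. Both dyes are small and should cross aggregates tens of micrometres wide well within 15 minutes, although binding can slow them. Heat-killed stationary microcolonies that turn red throughout would make a serious penetration problem unlikely, provided they are still aggregated.

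Finally, the washes favour clumps over free cells, and lysed cells vanish from the count. The green fraction therefore describes what remains and could considerably overstate the fraction of the starting population that survived. That selection would not, however, turn dead microcolonies green.

With the controls behaving, you could conclude that stationary phase microcolonies retain membrane-intact, probably living cells through a regimen that kills most log phase cells. The likeliest explanation is tolerance: ceftriaxone needs active cell wall synthesis, and one day in fresh medium does not wake every cell. The result would not establish heritable resistance, separate aggregation from culture age and density, or show that the log phase cultures were sterilised. To claim that survivors can regrow, wash out the drug and subculture both groups for at least three weeks.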